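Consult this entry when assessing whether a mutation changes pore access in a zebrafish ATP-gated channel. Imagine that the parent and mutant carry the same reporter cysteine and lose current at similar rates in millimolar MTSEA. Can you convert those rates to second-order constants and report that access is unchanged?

That conversion assumes rate follows concentration. At a closed TRPV1 pore cysteine, raising pH to deplete charged MTSEA tenfold or more only halves the rate at millimolar doses. Is that reaction nearly saturated? Probably so, and your channel deserves a check. Dilute twentyfold at unchanged pH for both constructs. If either time constant lengthens much less than twentyfold, try fitting it against inverse concentration with a floating intercept, and test the prediction at a third dose. Judge the mutation only at concentrations where both rates respond proportionally.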